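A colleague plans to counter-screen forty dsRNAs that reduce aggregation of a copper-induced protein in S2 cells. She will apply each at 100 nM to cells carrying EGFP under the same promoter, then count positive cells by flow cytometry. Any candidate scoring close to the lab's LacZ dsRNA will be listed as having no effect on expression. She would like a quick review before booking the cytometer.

First compare LacZ with untreated cells, buffer alone and an independent control dsRNA, on one plate with matched dose and induction, in three runs. A negative-control dsRNA can depress EGFP in this kind of assay, so her filter could approve candidates that reduce aggregation merely by making less protein. Should LacZ alone fall short, change it. Others have taken that route, although its success at removing the bias has not been directly compared. She should then rerun the surviving candidates against the new control for both EGFP and aggregation.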